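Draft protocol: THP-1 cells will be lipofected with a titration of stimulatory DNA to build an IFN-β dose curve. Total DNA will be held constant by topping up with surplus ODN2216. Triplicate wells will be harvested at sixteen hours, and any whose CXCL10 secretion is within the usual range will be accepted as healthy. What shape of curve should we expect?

Comments: The acceptance rule tests a single product and passes the whole cell. Such a rule fails whenever that product keeps being made after most protein synthesis has stopped.

Your filler can create exactly this state. Lipofected G-rich DNA of this type shuts down monocyte translation and silences interferon, while CXCL10 escapes. Wells with the least stimulus get the most filler, so expect the low end to be depressed and the curve to look falsely steep, or even to suggest a threshold. The affected wells could still pass inspection.

Normal CXCL10 is no evidence of normal translation. Revise as follows.

1. Compare the filler with an equal mass of a version whose terminal guanines are thymines. Include untreated cells, and measure viability, IFNB1 mRNA and secreted IFN-β.
2. If protein falls without mRNA, add 100 µg/ml cycloheximide at about eight hours and run lysates on 10–50% sucrose gradients. Polysome loss at 254 nm indicates global shutdown.
3. Spike four fractions equally with foreign RNA before extraction and RT-qPCR. Look for IFNB1 moving lighter and CXCL10 heavier.
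4. Build the curve with a filler that leaves translation intact.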